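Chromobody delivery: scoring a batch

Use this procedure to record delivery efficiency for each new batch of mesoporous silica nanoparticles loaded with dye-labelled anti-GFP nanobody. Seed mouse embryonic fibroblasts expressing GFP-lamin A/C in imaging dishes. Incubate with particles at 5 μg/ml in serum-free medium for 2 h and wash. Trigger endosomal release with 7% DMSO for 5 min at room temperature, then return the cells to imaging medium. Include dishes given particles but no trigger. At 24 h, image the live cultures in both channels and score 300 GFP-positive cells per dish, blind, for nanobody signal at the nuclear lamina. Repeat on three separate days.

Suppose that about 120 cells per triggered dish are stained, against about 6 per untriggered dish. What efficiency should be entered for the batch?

I get 120 out of 300, or 40%, with the trigger, and 6 out of 300, or 2%, without it. Before entering that, I wonder whether 7% DMSO kills or arrests enough cells to distort the count. Hours at that concentration would be harmful, but five minutes at room temperature is milder than the exposure fibroblasts routinely survive during freezing in 10% DMSO. The cells also have about a day to recover. To turn 2% into 40% through selective survival, the trigger would have to remove about 95% of the cells while sparing the stained ones, which is implausible and would be obvious. A brief pause in division would mainly slow dilution of nanobody already delivered.

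Could the lamina signal arise without delivery? GFP bleed-through would appear equally in the untriggered dishes, and trapped nanobody would form puncta instead of a nuclear rim. Because the cells are imaged alive, fixation cannot have released it either.

I would enter 40% delivery efficiency, defined as GFP-positive cells with lamina staining at 24 h after DMSO triggering. I would record the untriggered 2% alongside it without subtracting it, since that probably represents real spontaneous escape.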